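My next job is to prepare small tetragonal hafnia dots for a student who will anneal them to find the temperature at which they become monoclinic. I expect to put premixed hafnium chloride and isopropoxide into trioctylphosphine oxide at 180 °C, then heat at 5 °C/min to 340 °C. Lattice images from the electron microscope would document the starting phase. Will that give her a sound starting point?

It won't, because that ramp in trioctylphosphine oxide makes rods that are monoclinic already, leaving her no transition to find. I'll heat the degassed solvent to 340 °C first, then tip in the powder under argon counterflow, behind a shield in the hood. This gives dots of roughly 4 nm, tetragonal by diffraction, although cubic remains possible. High-resolution imaging can itself turn them monoclinic, so lattice images make a poor baseline. I'll record a powder X-ray pattern, including any monoclinic contribution, and hand it over with the dots.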